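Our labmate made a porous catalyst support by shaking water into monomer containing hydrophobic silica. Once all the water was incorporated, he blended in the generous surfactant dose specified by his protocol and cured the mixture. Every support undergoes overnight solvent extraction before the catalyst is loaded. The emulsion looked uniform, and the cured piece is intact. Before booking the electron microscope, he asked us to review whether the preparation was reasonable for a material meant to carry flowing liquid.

Most people would first let the particles stabilize the emulsion and then add plenty of surfactant to open the pores, just as he did. Here that is a sound choice.

Adding it last becomes troublesome when the dose must be small, as in an implant that cannot be washed. Too little then seems to get through the particle shells, and the foam can cure closed. Moving it to the very beginning can prevent a stable emulsion instead. Under that constraint, one dilutes the surfactant in monomer and introduces it just ahead of the final portion of water.

His dose, however, is generous, and the supports are extracted before use. He has no need to make a scant amount do the job, and addition at the end can work at higher doses. He should keep his sequence and continue shaking, which suits particle-stabilized mixtures. Published experience with these combinations varies, so he should use the microscope session to verify that neighboring pores connect. Nothing in the preparation calls for a redesign.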